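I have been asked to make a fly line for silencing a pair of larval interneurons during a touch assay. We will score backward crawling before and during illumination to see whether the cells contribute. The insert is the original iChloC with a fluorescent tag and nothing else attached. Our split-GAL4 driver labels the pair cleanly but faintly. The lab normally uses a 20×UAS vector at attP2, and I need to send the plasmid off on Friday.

The insert carries no membrane-trafficking or ER-export signals, and that settles my choice. I would hesitate over 20×UAS if it did. Those signals get more of the protein to the surface, so an enhanced silencer needs less expression than its parent, and a strong vector can then disturb behaviour before the activating light comes on. For Aion with both signals, I would start at 5×UAS.

Here I have the unenhanced parent, so there is no gain in delivery to compensate for. With a faint driver as well, my likelier difficulty is getting too little channel into the membrane. A weaker vector could leave me with a negative result that I cannot interpret.

I will therefore use our usual 20×UAS vector at attP2 and send it on Friday. When the flies arrive, I will rear the larvae in darkness on retinal food and run the routine parental and no-retinal controls alongside them. Then I will score backward crawling before and during illumination, as planned.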